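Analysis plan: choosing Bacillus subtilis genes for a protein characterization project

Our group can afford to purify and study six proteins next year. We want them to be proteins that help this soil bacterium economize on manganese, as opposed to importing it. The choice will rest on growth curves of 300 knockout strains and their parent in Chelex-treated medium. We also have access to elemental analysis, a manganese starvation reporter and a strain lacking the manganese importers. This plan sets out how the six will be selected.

The usual approach ranks mutants in medium with every metal restored except manganese. Its flaw is that as little as 1 µM iron can rescue a mutant unable to economize on manganese. Our best targets could drop out at the first stage, and no later biochemistry would recover them. We will therefore proceed as follows.

1. **Prepare the base.** We will Chelex-treat RPMI containing 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂, leaving out manganese, iron and zinc.
2. **Set up the cultures.** Overnight precultures grown in the base will be diluted 1:100 into unsupplemented base, three separate supplements of 1 µM manganese, iron or zinc, and a replete control containing all three.
3. **Pilot before scaling up.** We will run the parent and, ideally, a known sensitive mutant, since the parent alone cannot reveal masking. If the parent barely grows, we will find the smallest supplement that gives measurable growth and verify that the mutant's defect remains.
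4. **Score the collection.** For each condition, R is mutant density divided by parent density, blank-corrected and read before the plateau. Strains advance if R is below one in the base and nearer one with manganese, including those that iron also rescues.
5. **Establish specificity.** The base is short of several metals, so we will delete each candidate in the importer-deficient strain and compare it with that strain. A worsened defect supports a link to manganese.
6. **Separate demand from uptake.** We will measure cellular manganese and reporter activity. Unchanged manganese with a stronger starvation signal suggests increased demand.
7. **Choose the proteins.** Genes passing steps 5 and 6 take priority. We will retest them on different carbon sources and under oxidative stress, which can shift or even reverse a phenotype.

Iron masking rests on one gene in a different species, and its mechanism is untested. Our iron wells will show whether it applies to B. subtilis.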